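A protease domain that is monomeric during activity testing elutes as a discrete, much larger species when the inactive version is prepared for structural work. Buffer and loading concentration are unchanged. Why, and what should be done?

Most likely the inactive protease has trapped substrate. The active enzyme digests and releases host proteins it encounters during expression, whereas the mutant holds on to them. Bound cargo adds mass and, in families such as HtrA/DegP, drives assembly into defined oligomers.

The mutation itself may also alter folding or favour self-association. In an HtrA, changing the catalytic serine to alanine can affect conformation well beyond the active site, so assembly may not need cargo. Another cause is lost self-processing, which leaves a propeptide, tag or flexible tail that links subunits, sometimes by occupying a neighbour's active site.

I would proceed in this order:

1. Run the large peak beside the active protein on an overloaded SDS gel. Extra bands or a smear suggest cargo, while a slower main band suggests missing processing. Short peptides escape gels, so also denature an aliquot and analyse what is released by LC-MS.
2. Measure both intact masses. If the active enzyme has trimmed itself, reclone the mutant with those mature boundaries.
3. Use SEC-MALS to establish the mass and homogeneity of the large species, since elution also depends on shape.
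4. If cargo is present, strip it. For a His-tagged construct, wash on the resin with 6 to 8 M urea, refold gradually and repeat SEC. Recovering monomer, then restoring the large peak with a substrate such as beta-casein, is strong evidence for substrate-driven assembly, though the mutation could still contribute.
5. If there is neither cargo nor a processing difference, or the stripped protein reassembles, compare melting curves and try another inactivating substitution, such as at the catalytic histidine if there is one. Alternatively, purify wild type and add a covalent inhibitor if it digests itself, which is also the fallback if refolding fails. Recheck its size, since inhibitors can promote assembly too.

Assign the resting state from intact, substrate-free wild type. Use the stripped mutant for that structure only once it matches by SEC and CD or thermal melting confirms that it is folded. Keep the large fraction as well, and look at it by negative-stain EM. The active enzyme may form the same assembly briefly during turnover, which could make it the more informative structure, but report it as mutant-associated until you see it in wild type.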